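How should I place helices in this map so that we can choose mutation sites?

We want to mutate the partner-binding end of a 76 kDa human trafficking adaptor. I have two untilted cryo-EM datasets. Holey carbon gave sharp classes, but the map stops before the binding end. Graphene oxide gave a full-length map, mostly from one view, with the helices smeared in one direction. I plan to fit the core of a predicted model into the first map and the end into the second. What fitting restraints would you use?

Best answer: Improve the map before fitting, because restraints cannot replace missing views, and a misplaced helix will mislead your mutagenesis. You may already have those views. Your short map represents the majority of the holey carbon particles, and a minority could be whole and oriented differently from those on graphene oxide (GO).

1. Keep the GO processing separate, and compare matching views to learn what the binding end looks like.
2. Reload every holey carbon particle, including rejects, and take out the heavily populated classes of short molecules.
3. Run 2D classification on what remains with more classes. Vary the number and repeat until no further full-length views appear. This matters most, because rare views need room to form their own averages.
4. Save even tiny classes if they show secondary structure and the binding end. Trust this selection over 3D classification, which can separate whole and partial molecules less accurately.
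5. Compare their orientations with the GO set. If they fill its gaps, combine the intact particles, remove duplicates and refine.
6. If those views are too sparse, collect more untilted, unsupported images. The number of micrographs equals the particles needed divided by the intact yield per micrograph. Use the thinnest ice that holds particles, preferably on holey gold for consistent quality.

Before fitting, inspect angular coverage and directional resolution, and count helices against the secondary-structure prediction. Select more strictly if merging weakens the binding end. Bear in mind that the end may be damaged at the air–water interface, or may be naturally disordered and stabilized by GO.

Evidence for this recovery is limited, so measure your own intact fraction. If whole molecules are absent or only repeat the GO views, record a small set tilted by 30–35°. Tilting costs signal and has mixed results, but can help at your size. Continue only if you gain detailed new views and a better map.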